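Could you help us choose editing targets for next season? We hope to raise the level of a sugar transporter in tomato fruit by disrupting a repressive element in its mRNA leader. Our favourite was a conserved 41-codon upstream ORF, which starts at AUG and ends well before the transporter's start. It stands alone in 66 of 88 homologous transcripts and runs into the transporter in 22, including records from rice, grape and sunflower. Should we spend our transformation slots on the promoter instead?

Most people would first drop this target, reading the distant fusions as a misannotated piece of the transporter. Yet splicing can leave real regulatory uORFs fused about that often, just as widely.

Use fused transcripts divided by all matching transcripts, here 22/88, or 0.25. That falls below the empirical plant exclusion threshold of 0.3. Evidence near that boundary is thin, so check that known regulators pass your search too.

Keep the target as unresolved. Before allocating slots, compare native and uORF-frameshifted leaders, preserving the start and stop, for normalized reporter activity per mRNA.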